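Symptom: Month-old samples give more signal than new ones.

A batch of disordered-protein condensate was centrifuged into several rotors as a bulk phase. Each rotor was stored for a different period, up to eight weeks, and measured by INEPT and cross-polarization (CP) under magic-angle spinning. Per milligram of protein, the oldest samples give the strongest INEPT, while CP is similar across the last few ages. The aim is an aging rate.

Likely cause: The liquid protein left in older samples probably tumbles faster. More magnetization then survives transfer, so INEPT can grow and narrow although solid has built up. A decay fit cannot describe this.

Remedy: Plot the two signals against age as independent curves. Allow CP to be present within hours and INEPT to increase beyond the CP plateau. Compared with dispersed droplets, a bulk phase may show slower CP growth, hardly any early INEPT dip and a smaller late rise. Do not interpret differences of around 10% between sessions.

Next, measure proton and carbon T2 for every rotor and calculate:

Corrected area = INEPT area × exp(tH/T2H + tC/T2C)

Here tH and tC are the summed transfer delays for each nucleus. If the excess disappears, slower relaxation accounts for it without any extra liquid protein.

Also check: Examine parallel samples for loss of the condensed phase, and run their supernatants on a gel to look for fragments or increasing intact protein. Not every lab sees this behavior, so verify it by following one rotor over time.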